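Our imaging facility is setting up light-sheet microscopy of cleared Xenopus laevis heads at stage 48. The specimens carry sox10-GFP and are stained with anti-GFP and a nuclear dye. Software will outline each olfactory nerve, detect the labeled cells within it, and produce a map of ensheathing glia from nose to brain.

Every mapped cell must first be labeled and then detected. Clearing improves detection alone. In this nerve, even antibody-enhanced sox10-GFP labels just a few round, unidentified cells, chiefly superficial, so perfect detection would still miss the sheath.

It follows that the label must change. Stain for vimentin, map the nuclei of fusiform cells, and confirm in cross-sections that their processes encircle dextran-labeled axons. Anticipate about 300 putative glia spread through each nerve. Since other groups' findings are mixed, first check both markers, and antibody penetration, in several heads.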